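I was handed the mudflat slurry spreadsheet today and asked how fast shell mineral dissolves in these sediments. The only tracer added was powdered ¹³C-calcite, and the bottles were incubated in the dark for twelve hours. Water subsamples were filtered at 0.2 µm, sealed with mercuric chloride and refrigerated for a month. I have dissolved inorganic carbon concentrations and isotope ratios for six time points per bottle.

Does that month matter? It would if the vials held a labelled organic substrate, because microbes that survive mercury could keep making ¹³CO₂. I would then want frozen aliquots to compare substrate loss with label recovered. But my label is mineral, and the grains stayed on the filter. Respiring native organic matter would add essentially no excess ¹³C.

I can proceed normally. I will multiply each concentration by its atom fraction above background, allow for withdrawals, headspace and dilution, fit the slope, and scale it by the calcite's enrichment.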